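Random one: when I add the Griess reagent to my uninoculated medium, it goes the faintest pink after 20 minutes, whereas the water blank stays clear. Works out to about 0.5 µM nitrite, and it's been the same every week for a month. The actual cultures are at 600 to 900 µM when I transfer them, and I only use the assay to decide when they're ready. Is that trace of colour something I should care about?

No, that's fine to ignore. At 0.5 µM, the background is less than 0.1% of your transfer readings, so it can't affect when you call a culture ready. Traces of nitrite commonly come from medium salts or are picked up from lab air, and a steady value for a month argues against anything nitrifying in there.

Carry on as you are, using uninoculated medium as your blank, diluted the same way as the samples. I'd only look again if:

- The background starts climbing week on week to several µM or more, in which case make fresh medium and check for carryover or contamination.
- You start measuring just a few µM, in which case make your standards in the same medium and subtract the background.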